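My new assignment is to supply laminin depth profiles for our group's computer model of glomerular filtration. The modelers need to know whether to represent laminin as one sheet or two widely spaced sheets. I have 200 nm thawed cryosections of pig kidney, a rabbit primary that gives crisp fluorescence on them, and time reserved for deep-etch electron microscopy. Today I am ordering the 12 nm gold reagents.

A rushed profile could build the model on a few stray particles. Gold secondaries can barely label dense matrix despite crisp fluorescence, probably because they penetrate poorly. I will therefore use three layers: rabbit primary, unconjugated goat anti-rabbit, and gold anti-goat, washing between them and blocking with IgG-free BSA, never goat serum. The added 10–15 nm is tolerable for widely spaced sheets. Since the benefit needs confirming for laminin, I will compare particles per membrane length against two-layer, no-primary and no-bridge sections before sending any profiles.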